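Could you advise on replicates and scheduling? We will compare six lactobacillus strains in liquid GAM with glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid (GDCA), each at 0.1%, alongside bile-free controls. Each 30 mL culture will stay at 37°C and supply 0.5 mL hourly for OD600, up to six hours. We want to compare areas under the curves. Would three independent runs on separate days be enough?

The usual worry is draining the cultures, but seven withdrawals take only 3.5 mL of your 30 mL.

What concerns me more is that an area under a curve needs every sample to be valid, including the last. When a medium changes consistency during incubation, later samples can become unrepresentative or unobtainable. Repetition reduces random scatter, but it cannot repair a fault built into the recipe.

In your design, that risk falls on the GDCA tubes. You could spend three days collecting truncated curves, or find strain differences that only reflect what entered the pipette. The error has no known direction, and blank subtraction won't remove it.

GAM cultures holding 0.1% GDCA can set gradually, so reduce it to 0.05%, which supports a six-hour series. The other three salts can stay at 0.1%, even taurodeoxycholic acid with its shared deoxycholate core. The setting is unexplained and the evidence limited, so book a pilot day first. Incubate each condition for the full six hours, with and without cells, and test the flow hourly by tilting and pipetting. Lower the concentration and retest wherever it thickens.

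After that, three independent runs are a reasonable start. Include every strain and its control each day, use the GAM batch you piloted, and calculate areas only for cultures that flowed throughout.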